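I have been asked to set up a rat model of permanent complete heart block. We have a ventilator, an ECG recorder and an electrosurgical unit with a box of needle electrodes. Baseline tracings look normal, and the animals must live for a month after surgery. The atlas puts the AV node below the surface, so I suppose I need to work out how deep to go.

On reflection, I should not go in at all. A powered needle sticks to myocardium and can tear it fatally coming out, whereas surface coagulation reaches the node. I will polish a wire about 0.8 mm across to a rounded end and rest it between the aorta and the fat pad at its root. It must clear the aorta, which a 2 mm tip usually touches, killing the rat. Since other labs report mixed results, I will pilot this, counting four-week block among all the rats I operate on.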